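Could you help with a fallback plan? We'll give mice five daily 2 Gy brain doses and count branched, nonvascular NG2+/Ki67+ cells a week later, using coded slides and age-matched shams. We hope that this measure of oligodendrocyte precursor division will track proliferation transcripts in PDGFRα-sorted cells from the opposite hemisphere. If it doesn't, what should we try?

Observer expectation is the usual suspect, but coding the slides takes care of that.

Your histology does, though, ask one marker to stay exclusive in stressed tissue. When other cells share a marker, their behavior gets booked to your target. Streptococcal capsule probes, for instance, overcount capsule-specific B cells because other B cells also bind them, probably through receptors for sialic acid. Here microglia could inflate the slide counts while contributing little to the sorted sample.

A week after a single 10 Gy dose, young adult rats have around eight times more dividing microglia. These can label for NG2 and stay branched in intact tissue. Your species and schedule differ, so test it before calling your cells precursors. Restain both groups with Ki67, NG2 and Iba1, measure the Iba1+ fraction in confocal stacks, and repeat the comparison with those cells excluded.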